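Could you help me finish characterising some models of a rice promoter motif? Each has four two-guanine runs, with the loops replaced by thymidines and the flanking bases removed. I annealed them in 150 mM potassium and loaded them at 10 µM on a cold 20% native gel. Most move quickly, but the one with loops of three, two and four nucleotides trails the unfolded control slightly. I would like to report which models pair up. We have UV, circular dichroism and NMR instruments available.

Leave the trailing band unassigned for now. Multimers run there, but so can a single strand folded into a chair with three anticlockwise lateral loops. Your loop lengths suggest that fold, although the pattern rests on few assignments and needs checking in your sample.

First, equilibrate the annealed DNA in the cold for about two weeks. Rerun it with the same oligonucleotide in lithium, remembering that this control runs slightly faster than unfolded DNA in potassium.

The following four measurements carry most of the weight.

1. Record heating and cooling at 295 nm and 0.2°C per minute, near 10 µM. Hysteresis points to multimers, while matching curves support a monomer without proving it.
2. Take an imino proton spectrum. A two-tetrad monomer gives eight peaks, several above 12.0 ppm. Multimers resonate mostly below 11.7 ppm, with at most about two peaks higher. Positions matter because symmetric dimers also give eight.
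3. Transfer the sample into D2O. Two-tetrad monomers lose every imino signal immediately, whereas buried tetrads in multimers keep some overnight.
4. Dilute DNA tenfold and, separately, potassium tenfold. Peaks that gain relative intensity belong to monomers. Lowering potassium often shows this better.

Allow for concentration when combining these results. Since [dimer]/[monomer] = Ka × [free monomer], where Ka is the association constant, a dimer visible by NMR at 400 µM may barely exist in your gel sample.

Next, record circular dichroism. A shallow 265 nm trough suggests a chair, anticlockwise if slow and clockwise if fast. A deep trough with very fast migration suggests a basket. Confirm topology by two-dimensional NMR, since circular dichroism cannot separate two-tetrad hybrid and antiparallel folds.

Report each strand number with its concentration and evidence. Test the natural rice motif separately, because flanking bases and loop pairing may change its fold.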